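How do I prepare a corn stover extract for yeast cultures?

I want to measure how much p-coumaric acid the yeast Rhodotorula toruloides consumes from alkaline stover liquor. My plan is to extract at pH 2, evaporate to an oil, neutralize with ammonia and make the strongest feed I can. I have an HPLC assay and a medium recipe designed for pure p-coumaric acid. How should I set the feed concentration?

You will be neutralizing a whole acid extract while measuring only one of its acids. Any others will also consume ammonia, adding ammonium that your recipe doesn't count.

Poplar oil prepared this way can carry about four ammonium ions per p-hydroxybenzoic acid, and an engineered Novosphingobium can convert it poorly when it is concentrated. The evidence is thin, and either ammonium or co-extracted organics may be responsible. For stover and yeast, treat this as a risk and find your own ratio and tolerance.

Record the ammonia needed for neutralization and divide by the assayed moles of p-coumaric acid. Calculate total culture ammonium too, including medium and pH adjustments. Then compare several extract dilutions with pure substrate in small buffered cultures.

If the extract lags, include pure substrate with matched ammonium salt, at a substrate level the yeast tolerates. Reduce ammonium if that control fails similarly, and target organics if only the extract fails.

Keep your workup if it matches pure substrate, or dilute if that serves your measurement. Otherwise, try pH 5.5 extraction with water back-extraction, which lowers the ratio for poplar but isn't proven to improve conversion at equal strength. Confirm recovery on a small portion before committing your liquor.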